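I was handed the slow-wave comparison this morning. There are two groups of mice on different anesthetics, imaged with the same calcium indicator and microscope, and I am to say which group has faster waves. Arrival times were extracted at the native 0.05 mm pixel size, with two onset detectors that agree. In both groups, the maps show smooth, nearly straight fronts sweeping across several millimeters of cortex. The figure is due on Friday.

Could sampling distort this ranking? That happens when a coarse grid averages over bends in a front, making it look flatter and faster, and does so more in one group. Straight fronts on widely spaced electrodes would leave me needing finer recordings to downsample.

But these fronts are straight at 0.05 mm in both groups, and I am measuring speed at that same resolution. There are no conflicting directions being merged. I will calculate 1/|∇T| from the arrival times T, summarize each mouse, and compare the groups as usual.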